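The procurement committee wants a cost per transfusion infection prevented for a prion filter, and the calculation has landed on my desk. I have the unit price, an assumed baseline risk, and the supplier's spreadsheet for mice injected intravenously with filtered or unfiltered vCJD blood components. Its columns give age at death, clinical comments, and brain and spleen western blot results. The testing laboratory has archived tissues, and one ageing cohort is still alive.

A quick calculation could make each prevented infection look too cheap, because it would treat every blot-negative mouse as protected. Recipients of intravenous blood may have abnormal prion protein (PrP) demonstrable only by cord immunohistochemistry, even when old and apparently well. Others fall ill with transmissible disease and no detectable abnormal PrP. These forms seem to be favoured by plasma, so whatever passes through a filter might cause precisely the cases this spreadsheet omits.

I need the outcomes rescored before I price anything.

1. Above all, I will request cord from every mouse, including survivors and age-matched recipients of clean blood. Living animals need limb and tail assessments first. The laboratory should remove the whole cord with dorsal roots, fix cervical, thoracic and lumbar lengths, and freeze small intervening pieces. Brain, including brainstem, and spleen should each be split between fixative and freezer.
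2. I will ask for proteinase K blots on the frozen brain and spleen, plus PrP staining of everything fixed. SAF-32 is a usable antibody once pretreatment is checked on positive and old negative cords.
3. A blinded reader should score spongiosis and neuronal vacuoles on haematoxylin and eosin slides at each region and level, with cutoffs taken from the old controls.
4. I will label any mouse with specific abnormal PrP as infected, flagging cord-only and silent cases. Unexplained signs or excess lesions alone make it suspected, pending other diagnoses or bioassay, whatever amplification assays say. Only mice clear on all counts qualify as "no infection detected". Archived negatives without cord are indeterminate.
5. I will calculate E = 1 − (filtered attack rate / unfiltered attack rate), with confidence intervals, for blot positives, all infected mice, and infected plus suspected mice.
6. Each E then enters this formula: cost per infection prevented = added cost per unit / (baseline risk per unit × E). If E halves, the cost doubles. If its interval includes zero, the cost has no finite upper limit.

The committee will see all three figures. I will explain that the concern rests on limited animal evidence and that its relevance to patients is unknown.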